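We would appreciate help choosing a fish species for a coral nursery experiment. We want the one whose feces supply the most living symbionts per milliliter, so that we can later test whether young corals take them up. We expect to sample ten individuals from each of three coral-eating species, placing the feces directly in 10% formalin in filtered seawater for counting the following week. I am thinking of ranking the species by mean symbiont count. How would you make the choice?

Rank them by estimated live density, because a species could top your total counts while passing mostly dead cells. Your preserved material can supply that estimate. With trypan blue, symbionts that died before meeting the 10% formalin appear blue, while those alive at that moment remain golden-brown.

Note the feces and fixative volumes, and preserve healthy and heat-killed symbionts on the same schedule as controls. Homogenize for about five seconds with fumes contained, then collect what passes through 120 µm and 20 µm meshes. Stain samples and controls for five minutes in 0.16% dye. Identify symbionts by their form and score their color in eight hemocytometer counts.

Multiply each brown-cell concentration by the full dilution from fixative and stain. Average the ten fish within each species, retaining any zeros.

Do not read the ranking as a forecast of growth. Among obligate coral eaters, expect brown cells in nearly every sample but living cultures from only about half. Choose the species with the highest mean brown-cell density, and collect unfixed feces from it for the uptake experiment.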